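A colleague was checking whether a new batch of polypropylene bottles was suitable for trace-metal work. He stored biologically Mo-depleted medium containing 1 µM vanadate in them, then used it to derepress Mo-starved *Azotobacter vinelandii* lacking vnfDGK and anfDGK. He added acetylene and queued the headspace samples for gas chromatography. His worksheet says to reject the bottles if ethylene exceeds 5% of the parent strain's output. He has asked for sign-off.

This rule could reject perfectly clean bottles. It assumes that the mutant is nearly inactive without Mo, yet with vanadate it can equal its parent in both ethylene output and ethane fraction, roughly 0.6%. The deletions leave vanadium cofactor synthesis intact, and the abundant NifDK in these cells may accept FeV-co.

He should judge the bottles by ICP-MS of medium before and after storage. To interpret the cultures, he should also measure cellular Mo, aiming below 0.7 pmol per mL at OD600 1. Each pmol supports about 0.2 nmol ethylene/min, so that amount would explain less than a tenth of parent-level activity.

He should add cell-free blanks and a culture with 1 µM Mo, which should be several times faster and show no detectable ethane. For ethane, he needs 500 µL injections on Porapak N at 60°C, with sensitivity to 0.3% of ethylene. Finding it would not show that the deletions had failed, which is a question for PCR and immunoblots.

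The cofactor explanation remains an inference. Vanadium-free cultures would be a useful first check.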